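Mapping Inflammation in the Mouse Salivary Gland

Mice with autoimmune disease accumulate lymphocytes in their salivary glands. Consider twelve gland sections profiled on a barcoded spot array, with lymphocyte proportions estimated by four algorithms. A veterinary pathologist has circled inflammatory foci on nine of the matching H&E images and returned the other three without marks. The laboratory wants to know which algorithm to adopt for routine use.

The three unmarked sections deserve attention first. Circling records the foci that someone noticed, but it passes no verdict on the remaining tissue. Even a dense focus can be left out. If every uncircled spot is counted as negative, an algorithm that detects such a focus is charged with a cluster of errors and may lose to a less sensitive rival. The labels must therefore be checked before the algorithms are ranked.

Begin by displaying expression-only estimates next to the output of an image-only lymphocyte classifier, averaged over each spot by pixel overlap. Do this for all twelve sections. Uncircled areas where both are high are suspect.

Next, assemble a review set. For each algorithm and section, take uncircled spots above Q3 + 1.5 × IQR, where Q3 is the upper quartile of the predicted proportions and IQR is their interquartile range. Merge these candidates across algorithms so that none is favored. Mix in the same number of random other spots and a sample of circled ones.

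Give shuffled, spot-sized crops to a second pathologist, withholding their groups and predictions. Ask for grades of low, middle or high, coded 1 to 3, and settle in advance which grades count as positive.

Use a one-sided rank-sum test to ask whether candidates outgrade random spots. If they do, and they resemble circled spots, foci were probably omitted, although a nonsignificant difference from circled spots does not establish equivalence. Candidates resembling random tissue suggest false detections, perhaps from transcripts diffusing out of nearby foci.

Finally, calculate performance three ways: with labels untouched, with only the reviewed spots corrected, and with disputed spots removed. A ranking that changes is unresolved. If no reviewer is available, flag suspect sections and report the removal analysis. Predictions alone never justify relabeling.

Evidence on how often omissions occur is thin, so each collection needs its own check. This review can overlook foci that all algorithms miss. For any algorithm that also reads the H&E, seek confirmation from an independent stain, since it may share the reviewer's mistakes.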